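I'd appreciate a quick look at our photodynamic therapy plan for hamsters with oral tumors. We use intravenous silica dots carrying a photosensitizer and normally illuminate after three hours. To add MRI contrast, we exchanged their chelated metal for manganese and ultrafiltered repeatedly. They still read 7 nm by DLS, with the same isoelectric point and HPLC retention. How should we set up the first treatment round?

Establish the illumination time afresh. Near the kidney's filtration cutoff, reprocessing may add 1–2 nm to the typical size and prolong circulation while all three checks stay unchanged, leaving healthy mucosa photosensitive at three hours.

Size the old and new dots together by Taylor dispersion analysis. Even if they match, track both at treatment dose in blood, tumor and mucosa at 1, 3, 4 and 24 hours and day 7, using at least three hamsters per point. Illuminate once blood and mucosal levels are low and the tumor still holds plenty.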